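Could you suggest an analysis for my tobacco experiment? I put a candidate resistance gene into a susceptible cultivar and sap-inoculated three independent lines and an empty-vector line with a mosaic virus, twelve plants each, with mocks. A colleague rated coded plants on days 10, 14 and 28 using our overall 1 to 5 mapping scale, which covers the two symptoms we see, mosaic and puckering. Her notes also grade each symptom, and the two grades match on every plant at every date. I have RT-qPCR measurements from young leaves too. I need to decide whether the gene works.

Use your overall scale. Such scales mislead when a gene relieves one symptom but leaves another, which then holds the rating up and hides the protection. Your mosaic and puckering grades agree throughout, including in the transgenic lines, so the overall rating conceals nothing. Analyzing them individually would just run the same test twice.

At each date, compare each line's ratings with those of the empty-vector line by Mann–Whitney test, treating the plant as the replicate. Correct for the nine comparisons, for example with Holm's procedure. Twelve plants per line should be enough to reveal a large effect.

Next, normalize viral RNA to a stable host transcript and divide the control load by each line's load. Lower ratings and less virus in independent lines, confirmed in a second experiment, support resistance. Lower ratings with the same amount of virus point to tolerance. If neither changes, check that the construct gives the intended splice isoform and detectable protein before you give up on the gene.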